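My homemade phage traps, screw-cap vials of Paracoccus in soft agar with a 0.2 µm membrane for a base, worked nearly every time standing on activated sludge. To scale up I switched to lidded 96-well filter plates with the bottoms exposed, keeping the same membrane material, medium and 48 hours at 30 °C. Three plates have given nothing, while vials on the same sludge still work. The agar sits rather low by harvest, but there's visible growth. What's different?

My best bet is that the wells are losing liquid. A screw cap is airtight, whereas a plate lid vents, so water can evaporate or perhaps drain through the membrane, and the sludge won't reliably replace it. Paracoccus can grow before the agar shrinks, but concentrated agar slows phage movement and may pull away from the membrane.

I'd check these in order:

1. Liquid loss fits the low agar and can stop recovery from soft agar altogether. Seal every well with adhesive PCR film, leaving some headspace, and incubate plate and sludge together in a closed box with wet towels. Avoid breathable film, which still vents. As in your capped vials, phages can diffuse in and the host should have enough air.
2. The membranes may not be touching the sludge, because the skirt or recessed outlets can trap air. Lower the plate in at an angle and check that the undersides are wet.
3. Each well samples less sludge than a vial. If phages are scarce, pool enough wells to match a vial's membrane area.

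To tell these apart, run one sealed, boxed plate and one lidded plate beside your vials, on sludge spiked with a phage you've already caught. Weigh the plates before and after, blotting the bottoms. If sealing preserves both weight and recovery, it was liquid loss. If the agar stays full but catches nothing, suspect contact.

Should both plates fail, try broth in sealed wells, and keep collecting with vials meanwhile.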